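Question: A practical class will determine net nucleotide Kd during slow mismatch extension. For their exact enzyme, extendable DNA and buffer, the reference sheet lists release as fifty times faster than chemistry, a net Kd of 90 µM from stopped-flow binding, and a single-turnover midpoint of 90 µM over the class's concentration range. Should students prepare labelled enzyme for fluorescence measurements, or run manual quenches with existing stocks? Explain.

Model answer: Reading affinity from quench rates presupposes that only one step responds to nucleotide concentration. If such a premise is false, the fitted constant takes up the discrepancy, and the curve may look no worse. Mismatch extension can give a midpoint several times the net Kd, perhaps because another nucleotide stimulates the occupied enzyme. Fast release alone therefore would not decide the matter.

Here, however, the premise has independent support. Binding and rate measurements agree for the same enzyme, extendable primer and conditions, so no hidden step is appreciably displacing the midpoint. The textbook rapid-equilibrium interpretation applies, and labelling would add work without changing the answer. The students should run the quenches, fit a hyperbola and use its midpoint as their estimate of net Kd.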